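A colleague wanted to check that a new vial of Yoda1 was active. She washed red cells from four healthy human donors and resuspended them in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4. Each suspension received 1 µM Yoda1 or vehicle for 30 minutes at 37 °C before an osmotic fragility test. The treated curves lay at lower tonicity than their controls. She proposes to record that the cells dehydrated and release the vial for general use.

Her reading is sound, and the incubation was long enough.

The thing to check with a short Yoda1 exposure is what the cells were suspended in. In RPMI with Albumax, 1 µM takes about 6 hours to produce detectable dehydration, probably because the low calcium limits potassium loss through the Gardos channel. A test in that medium would need 6- and 24-hour samples. Her cells, however, were in plain saline with 2 mM calcium, where this dose acts within 30 minutes. She has no reason to extend the experiment.

She can finish the analysis in the usual way. Fit a four-parameter sigmoid to each lysis curve and read off C50, the tonicity giving half-maximal lysis. For each donor, calculate ΔC50 = C50(treated) − C50(vehicle), then report the mean and spread of the four differences. Negative values indicate dehydration, since a cell that has lost salt and water tolerates a more dilute solution before bursting.

The vial can be released, with the buffer, dose and exposure time recorded beside the result.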